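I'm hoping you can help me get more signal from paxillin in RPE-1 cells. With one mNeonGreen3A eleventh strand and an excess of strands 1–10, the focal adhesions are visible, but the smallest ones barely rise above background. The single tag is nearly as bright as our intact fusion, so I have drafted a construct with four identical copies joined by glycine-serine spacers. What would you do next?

Redesign the repeat first. Four native copies will barely outshine one, probably because their hydrophobic residues cling together and block complementation. Shorten each to residues 1–13, dropping the dispensable aspartate and two methionines, and retain the spacers. Make versions ending in one or two added aspartates, with and without tyrosine at position 12. Compare them as four-copy paxillin fusions beside your draft, because single tags can conceal the problem. The mechanism is only predicted, so choose by median green signal relative to a reference fluorophore from the same transcript, and reject versions that aggregate.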